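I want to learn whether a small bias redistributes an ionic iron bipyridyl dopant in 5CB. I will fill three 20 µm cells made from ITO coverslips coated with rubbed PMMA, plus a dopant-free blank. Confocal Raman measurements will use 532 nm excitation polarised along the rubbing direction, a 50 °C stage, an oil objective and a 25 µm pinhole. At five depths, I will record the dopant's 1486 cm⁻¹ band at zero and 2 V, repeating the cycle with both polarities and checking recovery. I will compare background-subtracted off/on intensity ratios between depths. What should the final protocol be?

An off/on ratio reports concentration only if the bias leaves the optics unchanged. In nematic 5CB, 2 V could tilt the director, altering polarised Raman intensity and focal quality differently at each depth. That would be reversible and could look very like redistribution. However, 5CB clears near 35 °C, so at 50 °C it should be isotropic, with no director to turn and negligible field-induced birefringence.

That argument needs the liquid at the focus to be near the stage temperature, which is reasonable with an air objective. My oil objective is a large, cool mass coupled to the sample through oil and one thin coverslip, probably over an opening in the heater. It could pull the measured spot down considerably. Fifteen degrees of margin may well be enough, but I cannot tell from the stage reading, and a local nematic patch would bring the whole artefact back.

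The other risks look covered. Fixed attenuation and refraction with depth cancel in each ratio. Bleaching by 532 nm light or irreversible electrode chemistry should appear as failed recovery, and the blank shows any host contribution near 1486 cm⁻¹. Real migration should swap sides with polarity. Ionic screening may confine changes to layers much thinner than my focus, so a flat result would only exclude redistribution on the micrometre scale.

I will keep the planned cells, depths and bias cycles, adding a check that the measured spot is isotropic. With the objective oiled, thermally settled and focused in each cell, I will confirm that the field stays dark between crossed polarisers with the rubbing direction at 45°, at both zero and 2 V. If it brightens, I will warm the objective with a collar, within its rated temperature, until it stays dark. Then I will record the series and accept as redistribution a depth-dependent change that reverses with polarity and recovers at zero bias in all three cells.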